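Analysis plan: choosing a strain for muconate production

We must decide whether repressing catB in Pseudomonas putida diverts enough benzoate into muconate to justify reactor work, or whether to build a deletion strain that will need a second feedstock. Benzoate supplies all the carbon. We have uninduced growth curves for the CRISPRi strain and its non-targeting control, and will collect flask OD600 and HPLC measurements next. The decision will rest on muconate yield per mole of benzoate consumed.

We will judge the strain only after testing induction in early exponential growth on benzoate, with log2(plateau OD / induction OD) above three on blanked readings, so existing CatB can dilute away. Inducing at inoculation can weaken a block in sole-carbon catabolism, leading us to reject a usable strain. Waiting can nearly halve the minimum growth rate and give more product with less biomass. Because support for this is limited, parallel flasks will receive the same dose at inoculation. We will compare sliding-window growth rates and base the decision on the better-yielding schedule.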